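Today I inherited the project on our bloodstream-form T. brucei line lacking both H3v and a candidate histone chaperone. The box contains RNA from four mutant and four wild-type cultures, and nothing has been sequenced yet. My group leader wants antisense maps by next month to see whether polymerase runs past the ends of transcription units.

My instinct is to order rRNA depletion alone, but its 10- to 100-fold higher antisense baseline could bury local peaks like those after J loss. Poly(A) selection alone could miss a broad, H4v-like rise. I cannot predict this mutant's pattern, so I will divide all eight samples and make both stranded libraries.

For each preparation, I will plot mutant over wild-type antisense, per million mapped reads, in 5 kb windows. I will inspect unit ends and whole units separately, and I will not treat one flat profile as evidence of normal termination.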